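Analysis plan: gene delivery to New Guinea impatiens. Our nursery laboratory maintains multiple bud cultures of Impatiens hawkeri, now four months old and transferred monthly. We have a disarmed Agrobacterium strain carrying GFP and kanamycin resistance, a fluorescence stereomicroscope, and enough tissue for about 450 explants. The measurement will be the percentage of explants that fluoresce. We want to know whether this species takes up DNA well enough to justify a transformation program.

Co-culture duration will be the experimental variable. Bud clusters of the related I. walleriana express little or no GFP after the customary two or three days with Agrobacterium, and need six or seven. A single short exposure could therefore make us reject a usable species. Co-culture is normally cut short to avoid bacterial overgrowth, but nearly dry filter paper restrains the bacteria on walleriana clusters for up to ten days. The evidence is limited and may not extend to I. hawkeri, so short durations stay in the design.

1. Cut clusters about 5 mm across, reserving some as uninoculated controls for background fluorescence.
2. Adjust the bacteria to an OD600 of 0.5 in half-strength MS containing 30 g/L sucrose and 200 µM acetosyringone, at pH 5.4.
3. Immerse the tissue for 30 minutes at room temperature and pipette away the liquid.
4. Put ten clusters in each 100 mm dish, on filter paper with about 40 µL of inoculation medium and no agar.
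5. Assign four dishes each to three, five, six, seven and nine days in darkness at 24°C, and inspect them for drying.
6. Move the clusters directly to bud multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin. Keep this selection through elongation, and root at 35 mg/L kanamycin. These are starting values for this species.
7. Score GFP, browning and overgrowth on day 21 after inoculation in every group, and follow regeneration for at least eight weeks.
8. Repeat the whole experiment.

For each dish, expression equals 100 times the number of fluorescent explants divided by the number inoculated. We will adopt the shortest duration that combines near-maximal expression with healthy shoots. Weak expression in clean, healthy tissue will prompt a longer co-culture before any wounding or vacuum treatment. Claims of stable transformation will require uniformly fluorescent rooted plants and molecular confirmation, with at most one event credited per explant.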